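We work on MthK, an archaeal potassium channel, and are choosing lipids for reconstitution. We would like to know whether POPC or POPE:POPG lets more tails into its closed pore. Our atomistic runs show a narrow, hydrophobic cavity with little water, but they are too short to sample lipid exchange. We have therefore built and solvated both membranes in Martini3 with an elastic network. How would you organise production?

I would run each membrane with both a hydrated and a water-excluded cavity. Your Martini3 pore may stay wet even though the atomistic one dries. Water can hold tails out and produce a lipid preference that the dry pore lacks. This expectation comes from BK alone, so measure hydration in MthK.

For the dry systems, delete cavity water and give water beads a spherical flat-bottomed restraint with a negative radius in GROMACS. Put every water's reference position at the centre of a ring of pore-lining backbone beads. Try a magnitude of 1.1 nm, then adjust radius and force constant until only the cavity empties. The sphere stays fixed, so restrain the backbone at about 1 kJ/mol/nm² in all systems.

Collect tens of microseconds per condition across independent builds. Count water, headgroups, tails and distinct lipids, multiplying beads by about four for comparison with your atomistic waters and heavy atoms. Report the membrane difference separately for wet and dry, provisionally treating dry as closed. Include pure POPE before blaming charge. These runs cannot tell you how often MthK dewets.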